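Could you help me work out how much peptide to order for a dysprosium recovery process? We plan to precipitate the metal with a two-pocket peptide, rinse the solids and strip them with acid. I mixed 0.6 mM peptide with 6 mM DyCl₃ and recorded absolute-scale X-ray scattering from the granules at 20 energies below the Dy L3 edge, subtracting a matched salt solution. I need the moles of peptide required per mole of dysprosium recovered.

Your granules formed with five times as much dysprosium as the pockets can hold, so they may contain accumulated salt that your rinse will remove. The blank does not subtract this salt. A homogeneous-sphere fit counts it as bound, which could leave your order roughly tenfold short.

1. At each q, solve I = I_S + 2f′I_C + (f′² + f″²)I_R.
2. Model lognormal spheres containing peptide·Dyₓ (phase 1), peptide-free DyCl₃ (phase 2) and water. Each solute has number density nᵢ = φᵢdᵢN_A/Mᵢ, from its volume fraction, mass density and formula mass.
3. Set Δρ = n₁Z₁ + n₂Z₂ − (φ₁ + φ₂)(0.334 e/Å³), where Z counts electrons per formula, and n_Dy = xn₁ + n₂.
4. Fit I_S = Δρ²P, I_C = Δρ·n_Dy·P and I_R = n_Dy²P together, with P the shared absolute-scale sphere scattering factor.
5. Budget at least 1/x moles of peptide per mole of dysprosium.

Scattering cannot uniquely divide metal between these phases, so map chi-squared against x within plausible density and fraction bounds. Before ordering, assay a washed, redispersed pellet by ICP-OES and ultraviolet absorbance, and prefer that ratio if x is poorly constrained.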